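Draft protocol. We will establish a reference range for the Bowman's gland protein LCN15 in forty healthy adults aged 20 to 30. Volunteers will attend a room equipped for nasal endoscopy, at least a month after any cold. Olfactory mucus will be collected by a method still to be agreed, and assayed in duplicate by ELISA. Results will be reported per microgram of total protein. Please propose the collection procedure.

Comments. A reviewer might first ask about age, which affects normalised LCN15, but your narrow band covers that.

The open step is harder, because it must recover the product of a secluded, patchy tissue from among plentiful secretions of another. In such cases an absorbent can be correctly positioned and well filled, yet contain little from the intended source. Normalising to all the protein then builds the admixture into the result.

Here the admixture would be respiratory mucus, which probably makes up most of what a cleft sponge collects. Your reference range would sit too low to represent olfactory secretion.

Specify a small head-down lavage. It offers about tenfold greater LCN15 enrichment than a sponge placed under endoscopy, although the evidence is still slight. Neither a good view nor a high protein yield should count as validation.

1. Have the volunteer kneel face down, forehead on the floor.
2. Instil 1 mL of saline at 37°C into one nostril, and wait one minute.
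3. Have them stand, catch the fluid, freeze it in liquid nitrogen, and store it at −80°C.
4. Collect respiratory mucus with a sponge left in the nostril for ten minutes.
5. Measure LCN15 and total protein in both, starting the lavage ELISA near 2.5 µg/mL of protein.
6. Divide the lavage ratio by the respiratory ratio. Expect roughly sixtyfold enrichment, and review posture if it is much lower.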